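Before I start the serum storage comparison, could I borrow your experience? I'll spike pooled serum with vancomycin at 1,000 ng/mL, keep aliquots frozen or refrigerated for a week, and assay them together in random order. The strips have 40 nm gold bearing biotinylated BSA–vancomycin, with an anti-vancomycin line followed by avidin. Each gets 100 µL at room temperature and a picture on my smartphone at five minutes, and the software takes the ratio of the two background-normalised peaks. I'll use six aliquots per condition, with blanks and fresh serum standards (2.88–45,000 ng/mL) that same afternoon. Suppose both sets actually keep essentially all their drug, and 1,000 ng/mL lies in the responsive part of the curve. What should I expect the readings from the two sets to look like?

The two sets should look essentially the same, with overlapping ratios that both convert to about 1,000 ng/mL. I'd guess at roughly 10 to 20% scatter in concentration between strips, with any gap between the means explained by that scatter.

Free vancomycin competes with the gold conjugate for the antibody, so both sets should have a weaker first line than the blanks, and more gold will pass on to the avidin. Equal drug gives equal competition, and therefore the same ratio.

Could the photography separate them? Lighting, angle or a different camera can alter apparent line intensity, but it would have to do so differently for frozen and refrigerated samples. You're using one phone on one afternoon, and taking a ratio of background-normalised lines cancels most brightness changes. Random order spreads any remaining drift across both groups, and the standards share the same conditions. That leaves a little noise, with no reason for it to favour either set.

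Go ahead as planned, and expect both clusters to sit together on your fresh standard curve.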